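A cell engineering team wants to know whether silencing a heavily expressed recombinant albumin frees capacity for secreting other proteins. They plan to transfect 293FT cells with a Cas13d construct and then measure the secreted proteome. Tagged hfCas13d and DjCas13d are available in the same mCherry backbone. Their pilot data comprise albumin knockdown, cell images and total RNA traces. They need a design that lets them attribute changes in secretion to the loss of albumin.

That attribution requires an enzyme that spares other messages. Target binding activates Cas13d, which can then cut bystander RNAs, so an abundant target creates substantial risk.

In a simple model, let A be the amount of activated enzyme. Damage to rRNA is proportional to A × r, and damage to messages is proportional to A × m, where r and m describe substrate preferences. Fragments predict message damage across enzymes only if m/r is similar, which cannot be assumed for orthologs. Indeed, DjCas13d can alter hundreds of genes with rRNA intact, while the cleaner hfCas13d sometimes produces fragments. The traces therefore cannot justify even rejecting a candidate. Depletion of Cas13 protein is not dependable either.

An untargeted message samples the relevant damage more directly. Write mCherry fluorescence as F = B + E × R, where B is background, E is the construct's baseline output and R is the fraction retained. With a non-targeting guide, R is one by definition. Dividing cancels E:

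R = (F with targeting guide − B) / (F with non-targeting guide − B).

To obtain these values, transfect three or four replicates per enzyme and guide, using identical spacers with each ortholog's own direct repeat. Measure fluorescence at one exposure after 48 hours, along with albumin knockdown. Where knockdown is comparable, prefer R nearest one, and assess the enzyme-by-guide interaction in a two-way ANOVA.

Because A also depends on expression, blot the shared tag in non-targeting wells. A dirtier enzyme that is less abundant cannot be excused by dosage. Otherwise, titrate it down with filler DNA and measure again.

One reporter need not represent every message, and supporting evidence covers only a few overexpressed targets in transfected cells. For a tie, or before costly proteomics, sequence triplicates against each enzyme's own control. Count increases and decreases of at least 1.4-fold at adjusted p below 0.1, recognizing that these include downstream responses. Then measure secretion using the less disruptive enzyme.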